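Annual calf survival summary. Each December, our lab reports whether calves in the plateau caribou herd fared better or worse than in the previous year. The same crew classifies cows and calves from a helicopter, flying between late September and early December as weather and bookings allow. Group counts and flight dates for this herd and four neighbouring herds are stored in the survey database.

1. Compare flight dates. Never assume a later flight reads lower, because ratios can rise despite deaths, possibly as mothers rejoin visible groups.
2. If dates differ, regress past ratios on day and year, with random herd intercepts. Separate growth from decline, since no slope is universal.
3. Subtract slope × (flight day − reference day) from each ratio, so both represent one mid-autumn date.
4. Repeat at both slope confidence limits and include sampling error, because even nonsignificant slopes can matter.
5. Report a change only if it persists throughout, since timing or chance could otherwise explain it.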